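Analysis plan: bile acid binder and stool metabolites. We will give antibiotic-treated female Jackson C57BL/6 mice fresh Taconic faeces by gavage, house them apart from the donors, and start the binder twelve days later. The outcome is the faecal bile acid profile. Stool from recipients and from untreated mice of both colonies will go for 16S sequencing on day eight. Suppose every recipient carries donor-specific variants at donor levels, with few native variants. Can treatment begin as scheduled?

Sequence variants can show which colony a mouse's bacteria came from, whereas total bacterial load shows only how many there are. Load recovers within a day of gavage, and about four days after antibiotics end even without a transfer. The decision to start therefore rests on composition.

Trouble arises when treatment begins a few days after gavage on the strength of restored load. In young Jackson females, stool takes about a week to resemble that of Taconic donors, so an early treatment acts on an incomplete community. Gavage can also fail outright, as it does from Jackson into Envigo mice. Here, however, composition itself is measured before treatment, in the material we intend to study.

The analysis will run as follows.

1. Use the untreated mice to identify variants specific to the Taconic colony and variants native to the Jackson colony.
2. For each recipient, sum the relative abundances of the donor-specific variants, and do the same for the native ones.
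3. Set both sums beside those of the untreated groups. On the supposed reading, the donor variants have reached donor levels and little of the native community has returned.
4. Check the housing records. Mice sharing a cage with a donor eat its faeces, so some early resemblance could be material passing through. Our recipients live apart from donors and are sampled about a week after their last dose.
5. Match the sampling site to the outcome. The ileum remains distinct from that of donors two weeks after gavage, but both our sequencing and our bile acid measurements use stool.
6. Report these comparisons as the cohort's baseline, then analyse bile acids by treatment group as planned.

With that reading, the transfer is verified where it matters, and there is no call for co-housing or a longer wait. Start the binder on day twelve.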